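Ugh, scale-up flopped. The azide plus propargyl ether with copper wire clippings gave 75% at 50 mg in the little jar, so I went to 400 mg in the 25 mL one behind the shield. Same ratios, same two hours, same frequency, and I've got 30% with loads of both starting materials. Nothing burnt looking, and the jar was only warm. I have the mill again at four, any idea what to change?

My bet is too little impact for eight times the powder, especially if you kept the same balls. At four, remill this batch with one 15 mm or two 10 to 12 mm steel balls at 25 to 30 Hz. Look inside first:

- If it's caked or pasty, scrape it down and add one to two times its mass of NaCl.
- If it's loose and dry, add about 80 µL of ethyl acetate.

Keep the shield, and only increase the impact if your azide is comfortably carbon rich. Check a quenched sample after 30 minutes. If it has barely moved, add 5 mol% CuI, since copper abrasion may not have scaled. Failing that, finish it with copper sulfate and ascorbate in aqueous tert-butanol.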